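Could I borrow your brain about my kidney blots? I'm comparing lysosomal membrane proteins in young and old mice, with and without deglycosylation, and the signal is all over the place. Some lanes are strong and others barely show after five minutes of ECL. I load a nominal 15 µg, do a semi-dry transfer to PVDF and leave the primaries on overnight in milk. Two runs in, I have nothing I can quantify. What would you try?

I'd suspect uneven loading or transfer first, so stain both existing membranes for total protein and compare that with the weak lanes.

If whole lanes are faint, clear the lysates again, repeat the protein assay and split one denatured aliquot per mouse into mock and digest, loading both without cleanup. Use the same kidney region throughout, as cortex and medulla differ. Patches or fading edges point to transfer, so switch to a cold wet transfer at 100 V for 60 to 90 minutes.

If the stain is even and only digested lanes are weak, your antibody may need the glycans, so try one against a cytoplasmic peptide. The LAMP-2 clone GL2A7 can go blank after PNGase F, though not in every lab, so if you use it, compare both antibodies on one digest. If mock digests are also weaker than unheated lysate, suspect aggregation, especially with multipass proteins, and denature at 37 °C for 30 minutes. Differences that follow the same mice across even blots may be real.

Five minutes of ECL also suggests marginal signal. Try 30 µg, fresh antibodies and a more sensitive substrate, and compare BSA with milk. With mouse primaries, include a secondary-only control, since old kidneys accumulate IgG.

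Before rerunning everything, blot 5, 10, 20 and 40 µg of pooled lysate to find the linear range. Then alternate young and old, include that pool on every gel and normalize to total protein, comparing ages within each treatment.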